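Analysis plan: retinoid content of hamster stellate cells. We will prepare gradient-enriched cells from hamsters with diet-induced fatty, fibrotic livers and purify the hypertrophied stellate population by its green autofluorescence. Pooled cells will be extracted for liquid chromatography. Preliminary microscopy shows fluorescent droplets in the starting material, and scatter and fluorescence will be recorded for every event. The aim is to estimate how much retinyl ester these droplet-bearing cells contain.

The collection gate will cover medium side scatter only, drawn on a linear axis to separate the bands, using 561 nm scatter where available. Selecting maximum granularity would be expected to yield mainly opaque cells that lack distinct droplets yet pass fluorescence purity checks. Because this expectation comes from limited mouse work, we will examine both bands microscopically and cap scatter where opaque cells become predominant. Even the retained band may be only about half intact, so each extract will be reported as a mixture, alongside its counted intact fraction.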